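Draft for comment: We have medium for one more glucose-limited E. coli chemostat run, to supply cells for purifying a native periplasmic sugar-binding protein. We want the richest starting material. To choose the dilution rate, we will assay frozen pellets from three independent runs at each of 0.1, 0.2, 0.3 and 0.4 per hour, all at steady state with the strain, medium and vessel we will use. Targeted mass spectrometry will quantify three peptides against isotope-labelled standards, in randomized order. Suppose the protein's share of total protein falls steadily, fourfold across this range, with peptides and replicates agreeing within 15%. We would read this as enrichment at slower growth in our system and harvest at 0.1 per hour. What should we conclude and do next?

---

The decision depends on whether the protein's share in the assayed pellets predicts its share in the production harvest. The cells come from steady states with the intended strain, medium and vessel, so no transfer between systems is involved. Glucose limitation can select mutants with altered sugar uptake, but chance takeovers would hardly produce a steady trend reproduced in three independent runs at every rate.

During pelleting and freezing, periplasmic protein can leak. Anything released on thawing remains in a whole-pellet digest, however, and loss into the culture supernatant would also be lost to purification. For handling alone to explain the result, the fastest-growing cells would have to shed about three quarters of the protein reproducibly, and nothing suggests that.

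At digestion and measurement, one peptide might be poorly released or suffer interference, but three agree. Labelled standards correct for ionization differences, and randomization separates instrument drift from growth rate. A fourfold change is far beyond the 15% scatter. Peptides do not prove that the protein is exported and folded, but native binding proteins are normally exported efficiently, and increased production of sugar-scavenging systems is a familiar response to glucose limitation. A large hidden pool of precursor is unlikely.

At harvest, a greater share could in principle be offset by less biomass. Maintenance consumes more of the glucose at slow growth, but the usual yield penalty at 0.1 per hour is modest and would not approach fourfold. Slower flow costs time, while the medium needed for a given number of vessel turnovers stays the same. The stated aim is also richness, which share of total protein measures directly. An even slower rate might be better or worse, and the last batch of medium is poorly spent on that guess.

It can be concluded with good confidence that the protein is enriched at slower growth across the tested range in this system. Run the final chemostat at 0.1 per hour and harvest at steady state as planned.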